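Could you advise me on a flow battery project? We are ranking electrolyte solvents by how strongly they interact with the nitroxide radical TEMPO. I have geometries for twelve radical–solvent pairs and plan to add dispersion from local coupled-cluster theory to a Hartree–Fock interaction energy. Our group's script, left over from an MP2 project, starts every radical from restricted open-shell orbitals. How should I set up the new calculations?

Most people would keep everything restricted, since unrestricted Hartree–Fock (UHF) can spoil MP2. That failure does not transfer to your scheme, HFLD, where dispersion alone requires a restricted determinant. Calculate the counterpoise-corrected interaction energy with UHF, then add dispersion obtained from quasi-restricted orbitals. UHF is the better default because it does better for aromatic radical cations with water and about equally well elsewhere, so your nitroxides may gain little. Inspect ⟨S²⟩ for TEMPO and every pair. Restricted reference energies deserve consideration only if you find strong contamination, roughly 0.2 above 0.75.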